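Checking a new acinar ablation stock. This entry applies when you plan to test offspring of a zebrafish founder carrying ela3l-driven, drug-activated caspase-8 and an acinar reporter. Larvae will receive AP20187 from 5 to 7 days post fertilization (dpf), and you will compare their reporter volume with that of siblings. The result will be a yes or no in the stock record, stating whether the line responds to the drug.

The amount of acinar tissue left by this ablation depends on the age at treatment. A working line keeps about a twentieth after dosing at 5–7 dpf and virtually none after dosing at 7–9 dpf. The difference matters when an experiment needs complete removal, for example to ask where regrowth comes from. A stock check only asks whether the line responds. Losing some nineteen twentieths of the tissue answers that unmistakably, so use the usual early schedule and finish two days sooner.

1. Select healthy, reporter-positive larvae from one clutch and divide them between two dishes. Using siblings keeps age and background comparable.
2. At 5 dpf, add 5 µM AP20187 to one dish and an equal amount of vehicle to the other. The second dish shows how the pancreas looks with the same handling and solvent.
3. At 7 dpf, wash both groups into fresh medium and continue to feed them alike, since nutrition affects growth.
4. Image both groups between 9 and 11 dpf, on the same day and with the same settings. Clearance continues after washout, so looking earlier understates the response.
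5. Measure reporter volume, leaving out obvious debris. Use a nuclear reporter for counting if the stock has one, because clumps of fluorescent protein can look like cells.
6. Divide each treated volume by the mean control volume. Using controls of the same age accounts for normal growth.
7. Read the result with the expected remnant in mind. A small patch of acinar cells is normal on this schedule and is no reason to reject the founder or repeat the test later.
8. Enter the verdict. If treated larvae look like the controls, record no response and set the stock aside. If most of the acinar tissue is gone, record the line as working and keep it.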